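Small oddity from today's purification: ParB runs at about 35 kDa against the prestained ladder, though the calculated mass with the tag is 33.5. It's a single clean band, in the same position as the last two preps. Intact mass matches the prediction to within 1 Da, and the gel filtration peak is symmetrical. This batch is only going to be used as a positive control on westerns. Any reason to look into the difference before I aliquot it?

No, go ahead and aliquot it. A 1.5 kDa difference is under 5%, well within the accuracy of SDS-PAGE. Prestained markers give only approximate sizes, and a protein's charge and tag can shift its mobility a little. The intact mass is the far better measurement, and it says you've made the right protein.

For a western control, I'd do the following:

1. Dilute some into SDS sample buffer, heat it once and freeze it in small aliquots. Keep the concentrated stock at -80 °C, as very dilute protein tends to get lost on tube walls.
2. Try about 1, 5 and 20 ng on the first blot, and use whichever best matches your samples without saturating.
3. Note "runs at about 35 kDa" on the box, and expect the tagged control to sit slightly above untagged ParB in lysates.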